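A medium that keeps cells alive may still lack what they need for the task I set them. Today's reading gave an example. Retinal cells under red light show a rise in nitric oxide signal when their buffer contains pyruvate, but none when it contains no fuel, possibly because respiration is involved. Someone using the bare buffer would call them unresponsive. The general point is that a limit set by the recipe is easily attributed to the cells.

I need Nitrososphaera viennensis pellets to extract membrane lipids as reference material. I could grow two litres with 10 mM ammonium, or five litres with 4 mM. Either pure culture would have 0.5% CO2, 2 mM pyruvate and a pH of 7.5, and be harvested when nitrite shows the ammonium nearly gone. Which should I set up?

The total fuel is identical, but the compact option asks much more of everything else in each litre. When a supporting supply is exhausted, further fuel buys no further growth.

Late in its run, the small culture would resemble that bare buffer. Pyruvate happens to matter in both systems, but mine use it to scavenge peroxide, so the retinal recipe tells me nothing about dose. With 10 mM ammonium and only 2 mM pyruvate, density stalls near 1.8 × 10⁸ per mL, probably for lack of scavenger, while nitrite continues upward. I'd get about 3.6 × 10¹¹ cells, believe I had far more, and blame my extraction.

Pyruvate needs to be at least half the molar ammonium. The five-litre option meets that and should give roughly 6 × 10¹¹ cells. I'll take it, and count a sample before centrifuging.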